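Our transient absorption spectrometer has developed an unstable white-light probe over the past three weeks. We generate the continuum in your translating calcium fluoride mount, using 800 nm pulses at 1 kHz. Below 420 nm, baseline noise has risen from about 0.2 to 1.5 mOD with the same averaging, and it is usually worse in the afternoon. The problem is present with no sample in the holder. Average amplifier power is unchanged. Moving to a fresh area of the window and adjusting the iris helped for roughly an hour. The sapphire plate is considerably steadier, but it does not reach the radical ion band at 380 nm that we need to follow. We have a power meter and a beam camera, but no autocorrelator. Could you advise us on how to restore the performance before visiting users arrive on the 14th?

The likeliest cause is temperature-related drift in pulse compression or pointing. Both leave average power unchanged, and calcium fluoride is less forgiving than sapphire. Please work through these while watching the noise at 380 nm.

1. When the noise appears, adjust the compressor for the lowest continuum threshold or strongest second harmonic, neither of which needs an autocorrelator. Immediate recovery points to compression. Then set the energy just high enough for a stable single filament.
2. Compare the attenuated beam on your camera morning and afternoon, logging room and chiller temperatures. If it moves, realign after full warm-up, enclose the path and correct any temperature swing.
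3. Inspect the window for damage tracks and check that translation never stalls. Noise synchronized with the motion implicates the window or mount. Replace a marked window once the beam is stable, and order a spare now. If the mount sticks, contact us straight away.
4. Rotate the window for the best blue output, and filter out residual 800 nm light before the detector.

If the noise persists, book amplifier service now to check for satellite pulses and shot-to-shot instability. As a fallback for the 14th, schedule the 380 nm measurements in the mornings on fresh areas of the window, with a reference channel if available.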